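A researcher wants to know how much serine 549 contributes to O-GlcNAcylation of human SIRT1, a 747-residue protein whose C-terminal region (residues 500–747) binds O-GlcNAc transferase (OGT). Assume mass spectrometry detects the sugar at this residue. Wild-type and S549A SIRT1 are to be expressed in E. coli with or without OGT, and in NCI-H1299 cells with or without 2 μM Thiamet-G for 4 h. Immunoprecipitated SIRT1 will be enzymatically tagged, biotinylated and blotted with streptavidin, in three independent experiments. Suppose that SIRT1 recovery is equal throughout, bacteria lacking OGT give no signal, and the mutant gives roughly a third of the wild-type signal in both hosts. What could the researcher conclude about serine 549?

Let's write down what we're comparing: biotin signal from equal amounts of two proteins that differ by one hydroxyl group. Bacteria without OGT are blank, so the bacterial signal depends on OGT, and mass spectrometry puts a sugar on serine 549. What else might differ between wild type and mutant?

The residue lies within the OGT-binding region, so perhaps the mutant docks poorly and loses sugar at other sites too. That error wouldn't cancel between hosts, because both use OGT. But to explain most of our result, one small substitution in a region of about 250 residues would have to cut modification elsewhere by something approaching threefold. This part of SIRT1 is largely flexible, and OGT generally recognises extended stretches of peptide through backbone and multiple side-chain contacts. Serine to alanine is a mild change, and we already know that it removes a real attachment site. A modest effect on neighbouring sites is possible, but a major docking failure is much less likely. Comparing OGT co-precipitation would check it if we needed to.

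Next, does tagging efficiency cancel? Both proteins go through the same chemistry, but different sites may be tagged or bound by streptavidin somewhat unequally. That could shift our fraction, so we shouldn't treat it as exact. It would take a large bias to make a minor site supply two-thirds of the signal, and nothing here suggests one. The matching ratio in bacteria also argues against mammalian phosphorylation or sugar removal causing the difference.

So we can conclude that serine 549 is a major O-GlcNAcylation site on SIRT1, accounting for roughly two-thirds of the detectable signal under these conditions. The remaining third points to at least one other site. This is a share of the modification, and it doesn't tell us what fraction of SIRT1 molecules carry the sugar.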